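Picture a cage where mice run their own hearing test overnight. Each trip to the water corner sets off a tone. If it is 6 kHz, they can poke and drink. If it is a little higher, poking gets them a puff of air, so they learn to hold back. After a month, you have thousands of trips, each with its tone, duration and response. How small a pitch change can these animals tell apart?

Now, a mouse that whisks in and out probably never wanted water. Call that holding back, and you manufacture false alarms, depress your sensitivity index, d′, and overstate the threshold. So look at a histogram of safe-trip durations first. Do you see a separate spike of very short trips with hardly any pokes? Then draw one line just after it, and throw out everything shorter, for both tones alike. Only then work out where d′ reaches one. And show me the answer with all trips included too, because some of those mice left precisely because they understood the tone.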